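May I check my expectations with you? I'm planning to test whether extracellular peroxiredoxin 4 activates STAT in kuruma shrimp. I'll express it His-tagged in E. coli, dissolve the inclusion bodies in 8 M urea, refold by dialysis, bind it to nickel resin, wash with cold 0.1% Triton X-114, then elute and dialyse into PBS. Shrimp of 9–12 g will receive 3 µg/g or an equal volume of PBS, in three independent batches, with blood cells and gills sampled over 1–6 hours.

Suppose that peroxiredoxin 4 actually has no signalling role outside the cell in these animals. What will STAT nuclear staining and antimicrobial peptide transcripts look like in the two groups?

Protein made in E. coli starts out mixed with lipopolysaccharide and cell wall fragments, which shrimp can sense, so I'd first think about how much survives your purification. Isolating inclusion bodies discards most soluble bacterial material, and nickel binding lets you wash away much of the rest. Cold Triton X-114 then strips endotoxin from the bound protein, typically removing around 99% or more.

Could the remainder still imitate a signal? Each shrimp gets about 30 µg of protein. Even allowing a rough 100 endotoxin units per milligram, that is 3 units, or about 0.3 ng of lipopolysaccharide. Deliberate immune challenges in shrimp generally use micrograms of lipopolysaccharide or peptidoglycan, so the cleanup would have to fail badly to approach those doses. The His-tag is only a short run of histidines, and I see no reason for it to engage this pathway. The needle wound and injected volume may cause a small response, but the PBS animals get those too.

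So, if peroxiredoxin 4 has no extracellular signalling role, I'd expect the two groups to look alike. STAT staining should remain mostly cytoplasmic in blood cells, with a similar low nuclear fraction in both. Antimicrobial peptide transcripts in blood cells and gills may drift or rise modestly after injection, but their ratio to time-matched PBS controls should stay near one across the 1–6 hours, with no consistent difference over the three batches.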